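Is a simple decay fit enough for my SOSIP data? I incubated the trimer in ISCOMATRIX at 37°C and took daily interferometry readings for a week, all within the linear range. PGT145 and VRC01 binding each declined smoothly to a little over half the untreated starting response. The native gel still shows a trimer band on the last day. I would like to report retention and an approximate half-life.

Yes, go ahead. Daily readings can be too sparse when unfixed Env is held in carbomer-lecithin, which can wipe out apex and CD4-binding-site signals together within three days. ISCOMATRIX is a saponin complex, and about half remaining after a week is what you would expect there. Your points already cover the decline. Plot each antibody as a percentage of its own starting response, fit an exponential, check the residuals, and report ln(2) divided by the rate constant. Label that half-life approximate, since it falls just beyond your last reading.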